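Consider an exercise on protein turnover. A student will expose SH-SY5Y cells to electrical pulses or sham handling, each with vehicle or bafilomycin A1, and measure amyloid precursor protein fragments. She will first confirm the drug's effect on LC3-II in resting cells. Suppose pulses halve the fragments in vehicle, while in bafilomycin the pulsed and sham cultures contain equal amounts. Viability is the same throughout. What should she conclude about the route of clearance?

She should conclude that lysosomal degradation is involved.

Combining electrical stimulation with bafilomycin does call for care in one circumstance. Stimulation can reduce LC3-II in drug-treated SH-SY5Y cells to roughly its vehicle level, removing the usual evidence that the inhibitor works. When a protein goes on disappearing despite the drug, an investigator may then dismiss autophagy without having had a working block. Such a result requires showing that the drug's LC3-II rise holds under stimulation.

Here, however, the fragments stop disappearing when the drug is present. An ineffective block could explain why a loss continued, but it would not explain why the loss was abolished. Whatever the pulses may do to LC3-II, the drug has prevented the effect under study, and the ordinary analysis applies.

1. Normalize each fragment band to total protein or a suitable loading control, making sure that the signals lie within the linear range of detection. A saturated band could conceal a difference.

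2. Calculate the fractional loss in vehicle as 1 − (pulsed vehicle ÷ sham vehicle). In this exercise it is one half.

3. Calculate the fractional loss in drug as 1 − (pulsed bafilomycin ÷ sham bafilomycin). Here it is zero. Using the drug-treated sham as the denominator allows for any change that bafilomycin causes in the baseline amount.

4. Compare the two losses across independent cultures and report their difference with its uncertainty. Include the viability measurements and the pilot as routine supporting controls.

5. Word the conclusion to match the inhibitor. Bafilomycin interferes with lysosomal acidification, so it implicates the lysosome without identifying how the fragments are delivered there.

The student needs no additional LC3-II validation under stimulation to support this reading. She should report that bafilomycin prevents the pulse-induced loss and that the clearance involves lysosomes.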